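Finding little chromium in lung cells after weeks of chromate treatment, a hasty reader might decide that they never held much. In fact, the level after one day can be roughly three times higher, even though dosing continues throughout. The cause is unknown, but the pattern is widespread: long-exposed subjects can be poor guides to newly exposed ones.

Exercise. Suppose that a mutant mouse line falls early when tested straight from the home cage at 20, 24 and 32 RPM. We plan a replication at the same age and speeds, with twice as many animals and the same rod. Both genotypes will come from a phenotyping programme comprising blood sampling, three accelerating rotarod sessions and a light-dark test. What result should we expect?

Solution. The two cohorts differ in whether the challenge is new. Mice straight from the cage correspond to the first-day cells, and programme mice to the long-treated ones. The quantity that may shrink is the gap between genotypes. Mutants that can learn have more ground to make up, so equal practice need not bring equal benefit. Expect that the gap may narrow, making a sound finding look irreproducible.

Chromium tells us nothing about the mechanism or size of this change. Rotarod evidence, so far confined to one line, suggests that a few accelerating sessions may remove the difference at every fixed speed. Doubling the sample cannot correct that bias.

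Run the replication in naive littermates, or put the fixed-speed test ahead of the accelerating sessions. If neither is possible, add two trials with rapid reversals, at about the same age as the fixed-speed test. Report any null as coming from previously trained mice, in which a compensated deficit cannot be excluded.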